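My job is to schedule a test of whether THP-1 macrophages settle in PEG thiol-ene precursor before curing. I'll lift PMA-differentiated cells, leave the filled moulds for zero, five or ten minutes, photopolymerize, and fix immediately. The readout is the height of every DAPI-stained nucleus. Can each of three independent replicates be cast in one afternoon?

I'll be processing cells after they've changed state, which can make a normally mild step damaging. Plastic-differentiated THP-1 cells can survive photoencapsulation poorly, probably because of radicals. Labs differ on this, so for a culture experiment I'd check survival against cells differentiated inside the gel.

But that loss matters only if the answer depends on cells living afterward. Settling ends when the network forms, and I fix straight away. A fatally injured cell still has its nucleus at the same height, and DAPI will stain it either way.

One afternoon per replicate will do. I'll differentiate three separate cultures on plastic, then lift, cast and fix each as planned.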